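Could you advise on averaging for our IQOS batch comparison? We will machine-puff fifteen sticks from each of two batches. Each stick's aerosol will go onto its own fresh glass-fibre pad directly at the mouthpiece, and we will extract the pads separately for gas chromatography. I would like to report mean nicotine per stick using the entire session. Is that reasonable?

Your pad sits at the mouthpiece and is replaced for every stick, which makes the whole-session mean appropriate.

Stick order becomes a concern when IQOS aerosol travels through shared tubing and a filter to an online FTIR. There, nicotine keeps pace with the volatile gases at first and slips behind over subsequent sticks. You have no such path ahead of the collector, and each extract gives one stick's total regardless of when the nicotine landed.

Alternate the two batches under the same puffing settings. After each stick, transfer the pad and a wipe of its holder into a labelled vial, add a measured volume of solvent containing internal standard, and extract as usual. Run your normal blanks and calibration standards alongside. Multiply each blank-corrected concentration by the extract volume and any dilution factor to obtain nicotine per stick.

Exclude a result only for a recorded fault, such as a leak or an interrupted heating cycle. Report each batch's mean and standard deviation from all fifteen sticks.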